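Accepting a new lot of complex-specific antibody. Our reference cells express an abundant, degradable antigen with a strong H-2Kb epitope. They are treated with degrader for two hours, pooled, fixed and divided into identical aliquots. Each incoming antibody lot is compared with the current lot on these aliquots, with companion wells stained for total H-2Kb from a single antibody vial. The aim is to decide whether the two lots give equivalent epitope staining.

Degradation can raise total H-2Kb by supplying limiting peptides, which matters when comparing treated with untreated cells. These aliquots share one treatment and one fixed pool, so the usual control holds.

1. Stain both sets together at matched antibody concentrations, so that handling is comparable.
2. Require total H-2Kb to agree within normal replicate variation, because peptide supply cannot differ between aliquots.
3. Repeat mismatched runs, since a difference indicates a technical problem.
4. Subtract each lot's background on antigen-free cells and compare the remaining signals, which reflect specific binding.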